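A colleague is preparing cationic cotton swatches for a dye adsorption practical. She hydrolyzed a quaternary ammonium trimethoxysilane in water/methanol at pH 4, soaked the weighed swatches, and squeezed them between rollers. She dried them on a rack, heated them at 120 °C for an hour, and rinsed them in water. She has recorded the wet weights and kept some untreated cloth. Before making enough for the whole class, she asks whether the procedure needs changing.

Most people would hydrolyze this silane in mild acid and rely on heat to fix it, and that is the right choice for these swatches. Near pH 4, silanols form readily but condense slowly, so the bath stays usable while it penetrates the cloth.

Slow condensation becomes a problem when cellulose is washed before it is dried and cured. Nanofibrils cleaned by repeated centrifugation, for example, can lose virtually all their silane, probably because little has condensed by then. That workflow calls for about a day near pH 8.

Her swatches, however, went from the rollers to the rack to the oven, and met rinse water only afterward. The silane in the absorbed liquid was still on the cotton during the cure. Raising the pH would shorten the life of the bath and encourage particles, with no early washing loss to prevent.

She should continue as follows.

1. Prepare a fresh bath at pH 4, using the same concentration and hydrolysis time.
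2. Soak and roll each swatch, weighing it to keep the liquid pickup consistent.
3. Dry the swatches without rinsing, then cure them at 120 °C for an hour.
4. Rinse with water to remove loose material, and wash one spare swatch with ethanol as well.
5. Compare that spare with equally washed untreated cloth. Stronger infrared bands near 2850 and 1467 cm⁻¹ indicate retained alkyl chains, and greater uptake of an anionic dye supports the presence of cationic groups.

She can do the last check on her existing swatches before scaling up, since durability depends on the fabric and the cure. It will not show whether the finish is covalently bonded or held as a polysiloxane coating, but the practical only requires that it stay on. Her procedure can stand as written.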